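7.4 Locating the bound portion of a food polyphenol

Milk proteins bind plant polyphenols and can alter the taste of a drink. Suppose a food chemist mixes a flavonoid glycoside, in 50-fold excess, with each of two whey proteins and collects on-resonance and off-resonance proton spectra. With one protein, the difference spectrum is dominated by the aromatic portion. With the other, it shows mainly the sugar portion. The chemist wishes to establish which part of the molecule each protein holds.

Interpretation begins with line shapes, because a missing difference signal has two possible meanings. The proton may receive little saturation, or exchange on and off the protein may have broadened it beyond detection. Aromatic stacking produces large shift changes that favor the second outcome, even when most ligand is free. Normalizing the remaining peaks would then misplace the binding region.

The chemist therefore measures the flavonoid alone, keeping solvent, field and temperature constant, and superimposes each mixture's unfiltered off-resonance spectrum. All assigned resonances are examined for width and height. Those broad from the outset are undetermined, and uniform broadening locates nothing.

Without marked selective broadening, STD is calculated as (I_off − I_on)/I_off and expressed relative to the largest value. With severe selective broadening, a qualitative description replaces that protein's percentages. If the aromatic signals collapse while the sugar shows STD, both portions probably participate, and the aromatic STD is recorded as unmeasurable. The two proteins are then compared in words.

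Broadening alone gives neither distance nor affinity. The interpretation should be tested by raising the ligand excess, which ought to sharpen the affected resonances.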